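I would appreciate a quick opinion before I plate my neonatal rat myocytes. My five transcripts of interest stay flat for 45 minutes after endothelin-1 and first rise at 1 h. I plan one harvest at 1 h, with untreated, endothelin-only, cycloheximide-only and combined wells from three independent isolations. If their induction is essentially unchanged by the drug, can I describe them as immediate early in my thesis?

Cycloheximide resistance shows that a gene is immediate early when it is present from the start of induction. Trouble comes from sampling after that point, since some cardiomyocyte transcripts are inhibited at 1 h but look unaffected at 2 h. Your five first rise at 1 h, exactly when you will collect them, so they will have had no chance to lag and then recover by any route. Go ahead with your single harvest, and describe each transcript that loses less than 20% of its induction as immediate early.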